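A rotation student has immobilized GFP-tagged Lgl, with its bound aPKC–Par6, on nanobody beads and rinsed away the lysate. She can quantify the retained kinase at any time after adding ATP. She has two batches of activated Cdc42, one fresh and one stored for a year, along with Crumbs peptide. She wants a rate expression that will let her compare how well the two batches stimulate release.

Most people would add ATP and regulators straight away. But suppose a fraction e of complexes is empty, while the remainder must first lose ADP. The initial rate is approximately e × k_fast + (1 − e) × k_slow, and the regulators apparently raise k_slow. Washed beads behave as though e is large, so the unregulated term dominates. Shrink e by preincubating with 10 µM ADP and 10 mM MgCl2, then compare early slopes at 16 °C with regulators and 100 µM ATP. Because e is inferred, confirm that loading suppresses ATP-only release.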